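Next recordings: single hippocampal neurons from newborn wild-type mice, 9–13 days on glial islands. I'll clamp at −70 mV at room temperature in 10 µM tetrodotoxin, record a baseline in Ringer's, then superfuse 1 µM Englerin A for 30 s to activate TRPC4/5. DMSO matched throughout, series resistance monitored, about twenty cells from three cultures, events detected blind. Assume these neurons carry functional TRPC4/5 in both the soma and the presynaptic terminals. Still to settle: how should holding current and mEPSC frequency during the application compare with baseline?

During baseline, the neuron sits at −70 mV with its sodium channels blocked, and its terminals release occasional vesicles onto its own dendrites. When Englerin A arrives, TRPC4/5 channels should open within seconds. They are nonselective cation channels reversing near 0 mV, so the soma takes in positive charge. The terminals admit calcium directly, and any local depolarisation that escapes the clamp may recruit voltage-gated calcium channels too. Neither route needs action potentials, so tetrodotoxin will not prevent the extra release.

One concern is that Englerin A could produce these effects through other channels or by disturbing the membrane. It activates TRPC4/5 at roughly tens of nanomolar, whereas its known actions on other channels generally need micromolar concentrations and are largely inhibitory. To rival the intended response, 1 µM would have to open a substantial leak or trigger fusion within 30 s. That is unlikely beside near-maximal activation of channels assumed to be present, and the solvent is matched. A TRPC4/5 blocker such as Pico145 would formally confirm the attribution, but the prediction does not depend on it.

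The other concern is whether the response remains visible throughout the application. Channels may partly desensitise, and their current adds noise that can hide small events. Thirty seconds of elevated miniature release is unlikely to exhaust a replenishing vesicle pool, however, and typical mEPSCs of a few tens of picoamperes should mostly remain detectable. These effects would trim the measured increase, but are unlikely to erase it.

The holding current should therefore shift inward, becoming more negative, and mEPSC frequency should rise above baseline. Both changes should develop over seconds, vary in size between cells and recover gradually on washout. Individual mEPSC amplitudes should change little, consistent with a presynaptic origin for the frequency increase.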